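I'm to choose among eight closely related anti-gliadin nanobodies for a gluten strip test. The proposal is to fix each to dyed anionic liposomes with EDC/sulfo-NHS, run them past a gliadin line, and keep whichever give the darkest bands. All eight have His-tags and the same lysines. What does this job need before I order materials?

A blank line could mean a poor nanobody or a good one spoiled by attachment. This chemistry can silence a functional variant of a viral receptor-binding domain while a relative with matching lysines keeps working. I don't know that nanobodies are affected, but I could be throwing away my best candidate.

So I'll order all eight with one C-terminal Avi-tag design. I'll biotinylate them with BirA, remove free biotin through three buffer exchanges, and confirm labeling by a neutravidin gel shift. Then I'll split a single streptavidin-liposome batch, titrate to find a good loading, and use that loading throughout. Each candidate also needs a blocked strip without gliadin to reveal sticking.

If anyone brings me a blank direct conjugate, I'll run dilutions of the free nanobody and a working one in a gliadin ELISA, detecting His and including blocker-only wells. If both bind, I'll suspect attachment. Continued failure sends me to folding, aggregation and a new preparation.

I'll pick the winner from the equally loaded Avi-tagged panel.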